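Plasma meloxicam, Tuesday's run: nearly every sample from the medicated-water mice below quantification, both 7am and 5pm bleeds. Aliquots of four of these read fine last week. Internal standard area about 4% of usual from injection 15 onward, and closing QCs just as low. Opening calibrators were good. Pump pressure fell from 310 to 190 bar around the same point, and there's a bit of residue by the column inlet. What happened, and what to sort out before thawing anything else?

This looks like a leak at the column inlet, opening around injection 15. The pressure drop and residue point there, and the loss of internal standard and closing QCs shows that the failure is analytical. Those results say nothing about what the mice drank, so reject the run and record them as invalid, not below quantification.

Before thawing anything:

- Save Tuesday's extracts, capped and cold, since reinjecting them could spare your plasma.
- With the flow on, hold lint-free tissue against the inlet fitting and guard holder to find the leak. Stop the pump, let the pressure fall, clean off the residue and remake the connection with the tubing fully seated. Replace a slipped or deformed ferrule. Ordinary finger-tight PEEK can be near its limit at 310 bar, so check its rating.
- Look at the pressure trace before the drop. A climb suggests that a clogging guard or frit pushed the fitting loose, in which case replace that too.
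- Confirm about 310 bar under the same conditions, with a dry fitting through several full gradients.
- Inject a blank and five or six replicates of a standard, looking for the usual retention time and internal standard area, with a CV within about 5%. Then check the lowest calibrator.

If the fitting is dry and pressure stays low, check the injector valve and upstream connections, then purge the pump and test its check valves. If pressure recovers but signal doesn't, test the detector separately, by direct infusion if this is LC-MS.

Once the system passes, reinject a closing QC and a few failed extracts. Normal internal standard areas confirm that extraction was fine. You can then reinject the whole batch with calibrators and QCs, provided it is within your established extract stability. Otherwise, re-extract, starting with the four samples that read well last week if volume and freeze-thaw limits allow.

For the rerun, set a low-pressure cutoff somewhat below the gradient's normal minimum, so another leak stops the sequence.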